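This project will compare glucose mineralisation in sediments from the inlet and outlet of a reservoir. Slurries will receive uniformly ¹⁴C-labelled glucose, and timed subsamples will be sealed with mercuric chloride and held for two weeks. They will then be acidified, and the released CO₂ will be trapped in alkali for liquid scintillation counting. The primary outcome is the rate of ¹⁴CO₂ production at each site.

Because poisoned cells may keep respiring glucose during the holding period, trap counts alone could misstate either rate. At each sampling, starting at zero, we will immediately freeze a matching unpoisoned portion. Its remaining glucose radioactivity will be measured after chromatographic separation. Per millilitre, background-corrected CO₂ activity must be no greater than initial glucose activity minus remaining glucose activity. Vials breaching this ceiling beyond the combined uncertainty will be listed and omitted before rates are fitted. Passing does not prove complete fixation, since some consumed label enters biomass and other products.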